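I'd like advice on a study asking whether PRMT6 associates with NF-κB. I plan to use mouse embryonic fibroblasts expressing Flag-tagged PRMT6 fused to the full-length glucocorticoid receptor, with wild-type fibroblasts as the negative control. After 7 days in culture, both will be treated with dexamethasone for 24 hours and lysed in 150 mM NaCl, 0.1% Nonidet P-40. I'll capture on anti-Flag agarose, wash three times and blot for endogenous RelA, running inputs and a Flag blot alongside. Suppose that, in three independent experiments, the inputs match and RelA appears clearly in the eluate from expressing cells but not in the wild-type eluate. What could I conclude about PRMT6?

Consider what your fusion protein experiences. For seven days it sits largely in the cytoplasm, its receptor portion held by Hsp90 chaperones. Within minutes of dexamethasone arriving, that portion changes shape and carries PRMT6 into the nucleus. For the next 24 hours it behaves as an activated, full-length glucocorticoid receptor, and one well-established activity of that receptor is binding RelA, through a region that includes its DNA-binding domain. Your mild lysis and three washes can preserve that contact, and the beads collect the whole fusion regardless of which half is holding RelA.

Wild-type cells have their own activated receptor, but it has no Flag tag and washes away. Their blank eluate shows that RelA does not stick to the beads, but says nothing about which half of the bait binds it. The receptor would need to retain only a small fraction of cellular RelA to give a clear band, which is quite plausible.

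RelA, meanwhile, has received no inflammatory stimulus, and dexamethasone tends to increase the IκBα holding it in the cytoplasm. That could weaken an association with either half. However, RelA still shuttles, and the compartments mix on lysis, so this neither excludes receptor binding nor undermines the band you see.

You could conclude that RelA associates with the fusion in lysates of treated cells, but not that it associates with PRMT6. The receptor alone could produce the entire result. Add cells expressing Flag-tagged receptor without PRMT6, matched for expression and dexamethasone treatment, and compare RelA recovered per unit of bait. More decisively, immunoprecipitate Flag-PRMT6 without the receptor, or endogenous PRMT6, with and without a short TNF stimulus. Specific RelA recovery there would support an association with PRMT6, though not necessarily a direct one.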